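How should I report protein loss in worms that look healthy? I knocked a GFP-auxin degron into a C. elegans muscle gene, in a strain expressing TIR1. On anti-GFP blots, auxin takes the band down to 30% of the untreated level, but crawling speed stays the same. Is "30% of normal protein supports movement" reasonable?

First blot the untagged TIR1 parent beside your knock-in, using an antibody against the muscle protein itself. A tag can raise or lower abundance before auxin is added, which anti-GFP cannot reveal because the parent gives no band.

Use age-matched worms of both strains, on and off auxin, and score crawling in all four groups. After correcting for loading, multiply your remaining fraction by the ratio of untreated knock-in to untreated parent. Report that product as the share of normal protein. Should the ratio be three, your worms retain 90%, and healthy movement tells you little.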